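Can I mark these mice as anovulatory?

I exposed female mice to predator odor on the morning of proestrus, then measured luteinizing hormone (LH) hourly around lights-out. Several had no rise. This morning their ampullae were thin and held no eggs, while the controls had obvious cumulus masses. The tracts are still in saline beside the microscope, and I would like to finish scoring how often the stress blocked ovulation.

The natural move is to enter zeros, but that can overestimate blockade. Some stressed mice with flat evening LH have eggs beyond the ampulla, apparently because they ovulated early. Tease both oviducts open from end to end with fine needles, noting how many eggs you find and where. Write "no ovulation detected by collection" only when both are fully searched and empty. Evidence on how often this happens is sparse, so keep your own tally. If eggs appear downstream, check their timing with an earlier collection in another cohort.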